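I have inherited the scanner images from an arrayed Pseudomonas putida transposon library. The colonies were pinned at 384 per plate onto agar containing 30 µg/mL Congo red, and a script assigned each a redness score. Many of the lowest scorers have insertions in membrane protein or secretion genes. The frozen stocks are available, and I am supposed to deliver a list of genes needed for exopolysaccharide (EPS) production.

Most people would sort by redness and complement the palest hits. I can't rely on that, because Congo red can inhibit envelope mutants at this dose. Thin colonies would score low, and restoring the gene would restore dye tolerance and color together.

I'll repin the hits with and without dye and score growth separately. Pins deposit enough cells to mask killing, so candidates also need tenfold dilutions on both media, three replicates each. Plating efficiency is the viable count per mL with dye divided by that without. The parent's efficiency divided by a mutant's gives its fold sensitivity.

For EPS itself, I'll use calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL on separate plates, lowering either dose if growth suffers. Both must distinguish the parent from a known EPS-negative strain in this species.

Mutants that grow comparably but stain weakly with both go on my EPS list, even if they are also sensitive. Those with low efficiency and normal staining get labeled dye sensitive. There is too little evidence to predict how many that will be, so I'll check each candidate.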